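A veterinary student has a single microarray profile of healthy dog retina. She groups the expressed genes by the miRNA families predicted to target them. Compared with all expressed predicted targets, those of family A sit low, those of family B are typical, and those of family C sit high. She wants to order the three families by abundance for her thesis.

**1. What order do the data support?**

Family A is probably the most abundant, while B and C cannot be separated. Putting C last is tempting, but within one profile, high targets do not mark a detectably scarcer miRNA than typical targets do. B may already be too scarce to repress anything measurably.

**2. Why else might C's targets sit high?**

They are different genes from B's targets, with their own properties. Raised sets tend to carry longer, GC-poorer 3′UTRs. Whether this causes the elevation is unsettled, but she can see whether her sets follow the pattern by comparing their lengths and GC content.

**3. How should she test her reading?**

For families with more than 50 expressed conserved targets, she should test for lowered log expression with one-sided Wilcoxon rank sum and Welch tests. Passing both at p < 0.1 earns a tentative place on the shortlist. She should then measure several miRNAs of each kind by RT-PCR, comparing lowered with typical and, separately, raised with typical. One overall correlation could mislead her, because the lowered group alone can produce it.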